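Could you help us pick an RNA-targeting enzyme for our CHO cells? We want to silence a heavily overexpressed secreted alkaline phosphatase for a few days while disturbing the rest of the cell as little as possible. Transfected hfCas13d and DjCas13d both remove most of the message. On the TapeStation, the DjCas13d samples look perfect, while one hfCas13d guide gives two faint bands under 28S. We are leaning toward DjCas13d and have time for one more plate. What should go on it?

Use the plate to measure how much untargeted mCherry each enzyme destroys once it finds its target. Give those bands no vote. CasRx derivatives such as hfCas13d may simply favor rRNA, whereas DjCas13d can leave it whole and still dysregulate hundreds of genes.

Put both enzymes in the same mCherry backbone. Transfect four wells per enzyme with the phosphatase spacer and four with a non-targeting spacer, keeping each ortholog's own direct repeat. Image at 48 hours with a fixed exposure and subtract background. Divide each enzyme's targeting signal by its own non-targeting signal. Provided knockdown is comparable, take the enzyme whose ratio is closer to one, and test the difference with the enzyme-by-guide interaction in a two-way ANOVA.

Also blot a shared tag in the control wells. If the worse enzyme is more abundant, reduce its plasmid, add filler DNA, and retest before blaming the enzyme.

I expect hfCas13d to win, but the evidence is narrow and may not carry over to hamster cells. Settle a tie with triplicate RNA-seq against each enzyme's own control.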